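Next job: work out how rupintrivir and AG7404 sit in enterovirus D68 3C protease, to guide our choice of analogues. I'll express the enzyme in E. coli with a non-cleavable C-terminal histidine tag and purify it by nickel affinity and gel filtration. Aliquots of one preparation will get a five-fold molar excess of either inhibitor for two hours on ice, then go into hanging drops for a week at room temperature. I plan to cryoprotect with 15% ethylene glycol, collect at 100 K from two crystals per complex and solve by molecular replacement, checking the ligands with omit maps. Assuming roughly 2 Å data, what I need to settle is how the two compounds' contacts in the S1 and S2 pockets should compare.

Both inhibitors mimic the substrate and bond covalently to Cys147 through a Michael acceptor. They share a glutamine-like P1 lactam but differ at P2. The histidine tag is unlikely to distort the comparison, since the C-terminus lies away from the cleft, both complexes carry it, and binding occurs before any lattice forms.

Contacts in S1 should therefore be nearly identical, with each lactam hydrogen-bonding to His161 and Thr142. In S2, rupintrivir's fluorobenzyl group should reach deeper and pack more extensively against His40, Glu71 and Leu127, while AG7404's smaller propargyl group fills less of the pocket. Omit maps at 2 Å should resolve this difference. Keep the lactam and vary P2 in the analogues.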